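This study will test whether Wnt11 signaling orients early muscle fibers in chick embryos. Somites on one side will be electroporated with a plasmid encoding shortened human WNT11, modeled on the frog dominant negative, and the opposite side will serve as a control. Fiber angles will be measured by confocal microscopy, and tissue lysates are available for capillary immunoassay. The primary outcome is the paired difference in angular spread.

Because an aligned endpoint can yield a weak inhibitor in another ortholog, we will first compare stops after residues 283, 271 and a neighbor, without added tails, at equal doses. Shared-epitope signals will be normalized to loading and to full-length WNT11. Excess ligand may also disorder fibers, so selection will require good accumulation plus increased absent, rather than bilateral, pitx2c in dorsally injected frogs. Residue 271 is favored, but only on limited frog evidence. A chick pilot with wild-type rescue will therefore precede the primary analysis and determine its sample size.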